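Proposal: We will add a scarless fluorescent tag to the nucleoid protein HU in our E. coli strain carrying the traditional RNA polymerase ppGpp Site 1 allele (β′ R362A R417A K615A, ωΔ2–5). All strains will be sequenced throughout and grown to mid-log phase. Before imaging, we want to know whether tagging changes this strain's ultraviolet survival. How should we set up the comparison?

Review: Stray mutations acquired during construction would be most readers' concern, and your sequencing covers that.

I paused at the use of a few edits to disable a binding site, since weakened contacts can go on working. A tail fused to a protein can block its pairing surface despite a supposedly inactivating mutation, probably because tethering keeps it close. Your allele spares most of the guanine pocket and probably retains binding too. To measure Site 1's importance, you would need β′ K615A I619A D622A Q623A, with binding loss verified in elongation complexes.

However, leftover activity misleads only when the conclusion assumes there is none. You are asking what a tag does to this particular strain, and any residual binding is simply part of that strain. Use its untagged parent as the control, irradiate both together at several doses, and compare colony counts normalized to unirradiated plates.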